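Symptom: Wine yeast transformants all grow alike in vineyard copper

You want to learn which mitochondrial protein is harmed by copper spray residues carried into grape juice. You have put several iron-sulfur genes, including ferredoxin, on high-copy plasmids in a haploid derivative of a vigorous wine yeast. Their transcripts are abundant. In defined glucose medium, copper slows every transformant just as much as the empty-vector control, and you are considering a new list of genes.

**Likely cause.** The strain may have mitochondrial capacity to spare. Additional protein then brings no growth benefit even if copper attacks it, and a new gene list would face the same obstacle.

**Remedy.** Move the existing plasmids into BY4741, whose defective Hap1 regulator mildly weakens respiratory gene expression. Adjust copper until empty-vector cells grow slowly but steadily. Run both strains with and without copper on three separate occasions, and compare ln(2)/doubling time with each strain's own vector control. Keep candidates that protect only BY4741.

**If the answer must come from the wine strain.** Replace the candidate gene with a partly functional allele, and use a dose that the parent barely notices. Removing spare capacity can expose a sensitivity where adding capacity showed nothing.

**What to avoid.** Do not weaken the strain by deleting SOD2 or the methionine sulfoxide reductases. Protection can disappear or turn into harm.

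**Before concluding.** The evidence for this host effect is limited to ferredoxin and copper, and spare capacity is an unproven explanation. Confirm any target by measuring its iron-55 loss during exposure.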